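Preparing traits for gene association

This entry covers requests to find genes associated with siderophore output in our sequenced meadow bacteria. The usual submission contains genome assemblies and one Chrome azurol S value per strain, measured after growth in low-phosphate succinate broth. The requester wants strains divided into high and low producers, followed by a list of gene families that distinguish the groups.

Each value arises from a strain responding to one medium, so capable producers can be mislabeled and distort the associations.

1. Regrow strains separately on glucose, succinate, and preferably another substrate, because any one can conceal production.
2. Test full phosphate, about 70 mM, and keep it if titers improve, because reducing it can restrict yield.
3. Dilute full-phosphate supernatants and blanks fivefold with water, since phosphate disturbs the dye.
4. Assign groups from each strain's highest dilution-corrected titer before comparing genes, so that labels better reflect capacity.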